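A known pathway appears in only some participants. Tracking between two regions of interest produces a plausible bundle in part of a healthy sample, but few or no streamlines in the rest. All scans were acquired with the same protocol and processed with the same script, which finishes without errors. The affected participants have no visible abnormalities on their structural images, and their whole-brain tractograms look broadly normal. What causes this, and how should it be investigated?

The likeliest cause is a tracking false negative. Where a pathway is small, bends sharply or crosses a stronger bundle, ordinary differences in anatomy and noise decide whether streamlines get through. Next is region placement, since imperfect registration can leave a mask in the wrong gyrus or in gray matter that streamlines never reach. Third is local data quality, because motion, dropout and distortion vary even under one protocol. True absence is unlikely for a well-established pathway.

Start by comparing about five failures with five successes. Overlay all masks, including exclusion and tissue masks, on each person's diffusion images, and check their volumes. Then seed from each region separately, without target or exclusion masks, and watch where the streamlines go.

If they turn onto another bundle at a consistent location, inspect the fiber orientations there. Use probabilistic tracking with constrained spherical deconvolution if you aren't already, try ten times the seeds, and vary the angle limit and cutoff one at a time, for example lowering an FOD cutoff from 0.1 to 0.05. Seeding in the white matter at the bottleneck often helps most.

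If they stop just short of the target or pass beside it, fix the registration or extend the masks about 2 mm into white matter. If they reach it but vanish from the final result, check the exclusion masks and length limits. If they die in a patch of poor signal, revisit distortion and outlier correction, and see whether failure tracks motion across the sample.

Apply the final settings to everyone, and confirm that the recovered bundles follow the known anatomy, since permissive tracking also creates false ones. If it remains unreliable, use TractSeg where it covers the pathway, or register an atlas or group template of the tract to each person and measure within that. Avoid simply dropping the failures or coding them as unconnected, as either can bias the results.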